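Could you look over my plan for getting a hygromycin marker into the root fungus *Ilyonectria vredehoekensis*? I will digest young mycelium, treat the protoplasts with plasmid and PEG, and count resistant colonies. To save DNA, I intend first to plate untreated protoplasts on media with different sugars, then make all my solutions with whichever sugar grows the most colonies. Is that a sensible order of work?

That pilot would steer you wrong. This species regenerates best on sucrose, yet transformation buffer with 200 g/L sucrose or sorbitol yields almost no transformants. The same weight of mannitol yields tens of times more. Regrowth shows that a protoplast can rebuild its wall, but says little about whether you will get plasmid into it. Keep the PEG4000 at 40%, since even mannitol nearly fails at 20% or 60%. Skip the pilot, use 200 g/L mannitol in both your Tris-calcium buffer and your PEG solution, and recover on mannitol medium.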